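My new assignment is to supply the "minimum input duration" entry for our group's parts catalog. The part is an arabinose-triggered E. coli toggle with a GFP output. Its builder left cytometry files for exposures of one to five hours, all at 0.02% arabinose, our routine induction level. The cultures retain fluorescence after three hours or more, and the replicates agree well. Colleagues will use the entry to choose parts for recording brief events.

Those files support three hours at 0.02%, and nothing about stronger inputs. A routine level can be ample for steady expression yet far too low to flip a toggle quickly. With IPTG toggles, a fivefold rise can shrink hours to roughly half an hour. That rests on little evidence, and arabinose acts differently, so I need my own measurement.

The main job is a matrix of 0.02, 0.05, 0.1 and 0.2% against 15, 30, 60 and 180 minutes. I'll watch for growth defects, wash twice, and regrow for several generations without arabinose. A pulsed construct missing the feedback repressor has to end up off before I believe any memory. Untreated cells will define my gate.

I'll call 30% on a pass and find the shortest passing pulse per concentration, expanding upward until I reach a plateau or toxicity. Then I'll tighten the timing and check persistence.

The entry should be a small table of concentration, duration, fraction on and hours after washout. Anyone recording a weak signal can then use the row that applies.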